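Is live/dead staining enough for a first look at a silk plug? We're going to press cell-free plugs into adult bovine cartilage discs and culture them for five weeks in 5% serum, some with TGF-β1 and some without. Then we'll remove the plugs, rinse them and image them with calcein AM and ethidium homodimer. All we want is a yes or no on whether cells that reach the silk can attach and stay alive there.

**Best answer:** Yes. Trouble can arise when you rank treatments by cell number, as untreated bovine discs can show both more surface erosion and more implant cells than TGF-β1-treated ones. Deteriorating controls then look like better recruiters. Labs differ on this, so anyone making that ranking should check surfaces alongside counts.

You are only asking whether cells can attach and survive, and living cells on the silk show that however they arrived. Stain as planned, and take attached, calcein-positive cells that exclude ethidium as your yes.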